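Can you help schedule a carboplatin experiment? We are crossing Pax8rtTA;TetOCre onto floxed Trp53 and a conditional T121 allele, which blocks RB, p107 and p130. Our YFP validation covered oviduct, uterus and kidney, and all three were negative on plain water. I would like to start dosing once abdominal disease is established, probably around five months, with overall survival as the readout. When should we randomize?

First establish that these mice can reach five months. Your panel omitted the thymus, where this driver can recombine in epithelial cells without doxycycline. Blocking all three RB proteins there can enlarge the organ enough to kill within roughly two months. Your survival curve would then reflect chest disease.

1. Collect thymi from about six induced and six never-induced YFP mice of matching age. The uninduced group identifies leak, which is sparsely documented and needs confirming in your colony.
2. Co-stain sections for EpCAM, and count the proportion of epithelial cells expressing YFP.
3. If any are labeled, follow a small cohort of the full genotype, on and off doxycycline, toward your planned endpoint. Normal thymus size in YFP mice offers no reassurance, because YFP does not drive growth.
4. Euthanize animals with labored breathing, and compare thymus weight and histology against Cre-negative littermates.

If the thymus overgrows, reducing doxycycline will not help. Recombine oviduct organoids in culture, graft them into the ovarian fat pad, and randomize recipients when imaging confirms abdominal disease.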